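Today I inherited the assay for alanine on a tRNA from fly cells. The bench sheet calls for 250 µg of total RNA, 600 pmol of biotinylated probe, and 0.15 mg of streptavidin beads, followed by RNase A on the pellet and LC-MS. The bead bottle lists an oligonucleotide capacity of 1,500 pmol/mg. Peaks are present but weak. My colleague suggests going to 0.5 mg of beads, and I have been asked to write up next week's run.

The current beads can hold only 0.15 × 1,500 = 225 pmol, against 600 pmol of probe. I am probably washing away over half the probe, along with its tRNA.

I would resist a bigger pellet if capacity already covered the probe, because surplus beads in a small digest can wipe out much of the signal. Here there is no surplus. Allowing a modest margin gives 1.25 × 600 ÷ 1,500 = 0.5 mg, so I will follow my colleague's suggestion.

1. I will hybridize the 250 µg of RNA with the probe in 500 µl of 2× SSC, pH 4.8, at 50°C for one hour.
2. After cooling, I will capture on 0.5 mg of beads and wash with the same buffer.
3. I will resuspend the pellet in 10 µl of buffer, add 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate, and leave it for ten minutes at room temperature.
4. I will stop the reaction with 2.2 µl of 50% trichloroacetic acid and centrifuge.
5. I will spike a fixed aliquot with a fixed amount of leucine-enkephalin. I also need to measure the remaining supernatant, since pellets carry over varying amounts of wash.
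6. After LC-MS, I will sum the 2′ and 3′ alanyl-adenosine peaks and calculate (summed area ÷ standard area) × (total supernatant volume ÷ aliquot volume).
7. Alongside the samples, I will run one control without RNase and one with an unrelated probe. Neither should show product.

The calculated mass is only a starting estimate, so during setup I will split one preparation into triplicates at 0.25, 0.5, and 1 mg. I will keep the lowest mass that comes close to the best signal, and hold both it and the RNA input constant afterward.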